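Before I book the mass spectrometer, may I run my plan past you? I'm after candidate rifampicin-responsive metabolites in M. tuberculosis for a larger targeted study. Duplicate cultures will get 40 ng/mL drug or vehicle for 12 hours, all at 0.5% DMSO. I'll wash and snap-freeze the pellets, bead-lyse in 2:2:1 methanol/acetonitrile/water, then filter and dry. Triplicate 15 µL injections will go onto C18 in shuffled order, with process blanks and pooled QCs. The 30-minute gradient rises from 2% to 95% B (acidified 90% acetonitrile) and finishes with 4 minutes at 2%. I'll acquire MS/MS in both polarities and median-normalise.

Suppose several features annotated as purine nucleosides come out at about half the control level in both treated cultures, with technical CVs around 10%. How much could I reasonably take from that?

From the bacterium's side, twelve hours is less than one doubling, but ample time for rifampicin to reduce transcription and alter RNA turnover. A change in purine nucleosides is therefore plausible, and extensive lysis is unlikely at this dose and time.

The cells then experience centrifugation and washing while still alive, short of oxygen and nutrients. Nucleosides can leak or form from nucleotide breakdown within minutes, so their levels may shift before freezing. To produce your result, however, handling would have to affect the arms differently by about twofold. With cold, quick, interleaved processing, much of the shift should be shared, and a consistent remaining difference would still depend on drug exposure. That limits claims about pool sizes in the flask, but leaves the features useful as candidates.

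Once injected, could a nucleoside linger into the next run? These polar molecules wash off C18 readily, long before 95% B. Carryover would need to be tens of percent to matter, whereas a percent or less is more likely. With shuffled injections it would tend to narrow the difference, and your blanks would reveal it.

You could reasonably take these as good candidates for the targeted study, so I would book the instrument. A halving in both cultures is well beyond your analytical scatter, although it rests on two cultures per arm, and related nucleosides are not independent confirmations. In the follow-up, confirm identities with standards, use labelled internal standards and rapid quenching, and include the corresponding bases and nucleotides before proposing a mechanism.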